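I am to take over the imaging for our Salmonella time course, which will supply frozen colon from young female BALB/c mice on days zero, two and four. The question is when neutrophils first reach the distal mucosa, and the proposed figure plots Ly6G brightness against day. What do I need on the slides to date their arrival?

My day-zero slides will already be bright. Distal colonocytes in these mice express Ly6G before infection, so that curve would mix their signal with any arriving neutrophils. Proximal epithelium has little or none, meaning that a block cut further up could also create a false dip.

I need a marker that separates neutrophils from the lining, and neutrophil elastase does that. I'll add it to the stain, sample at a fixed distance from the anus, and date arrival by when elastase-positive cells per unit area rise above the day-zero count.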